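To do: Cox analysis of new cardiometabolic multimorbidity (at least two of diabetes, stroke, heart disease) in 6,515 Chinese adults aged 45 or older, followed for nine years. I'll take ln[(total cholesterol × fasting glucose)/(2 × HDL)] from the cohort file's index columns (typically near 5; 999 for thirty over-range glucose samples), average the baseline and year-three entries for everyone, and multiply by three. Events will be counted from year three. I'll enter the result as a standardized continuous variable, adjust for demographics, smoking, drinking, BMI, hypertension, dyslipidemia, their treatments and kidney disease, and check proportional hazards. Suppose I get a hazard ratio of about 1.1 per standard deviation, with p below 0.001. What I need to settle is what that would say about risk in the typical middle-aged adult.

It would say almost nothing about the typical adult, because the 999 entries are over-range codes being treated as measurements.

An ordinary participant scores about 15, while someone with one 999 scores about 1,500. Thirty such people among 6,515 inflate the standard deviation to roughly 100, when the real spread is probably only 1 or 2. Everyone else is squeezed into a few hundredths of a standard deviation, and the thirty sit about 15 standard deviations away.

The fit therefore mainly compares those thirty with the rest. A ratio of 1.1 compounded over 15 standard deviations is roughly a fourfold hazard, which is plausible for people with extreme glucose who very likely have diabetes already. The small p value, covariate adjustment and proportionality check would not rescue the interpretation.

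Before averaging, I need to recode 999 and recompute those entries from repeat measurements or the assay's upper glucose limit. Then I'll restandardize, refit with and without those participants, and use a spline to examine risk across the ordinary range.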